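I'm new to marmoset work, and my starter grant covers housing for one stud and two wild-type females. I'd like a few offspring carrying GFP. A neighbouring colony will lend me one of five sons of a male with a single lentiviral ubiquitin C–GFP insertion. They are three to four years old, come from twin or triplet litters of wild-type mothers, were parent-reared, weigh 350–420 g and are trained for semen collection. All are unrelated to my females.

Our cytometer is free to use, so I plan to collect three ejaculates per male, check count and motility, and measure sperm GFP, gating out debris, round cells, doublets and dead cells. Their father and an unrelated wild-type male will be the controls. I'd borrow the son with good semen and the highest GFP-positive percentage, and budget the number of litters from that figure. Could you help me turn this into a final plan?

Your GFP-positive percentage probably won't tell you what fraction of offspring will inherit the gene. Developing sperm share RNA and protein through cytoplasmic bridges, so a male with one insertion can put GFP into nearly all his sperm while passing the gene to only half. Sperm also discard most of their cytoplasm, so a good carrier could look almost negative. You could therefore budget half the litters you need, or reject a suitable stud. Your gates deal with debris and dead cells, and the wild-type control with autofluorescence, but neither fixes this, and the father's sperm have the same limitation.

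You do need to test the sons, since each had only an even chance of inheriting the insertion. Blood would be unreliable because marmoset littermates exchange blood-forming cells in the womb, letting a noncarrier test positive through his twin. I am much less sure how often that exchange reaches the germline, but measuring DNA in purified sperm covers either case. Their ages, weights, rearing and lack of kinship with your females raise no concern.

Keep the three collections and the count and motility checks, but replace the cytometry with droplet digital PCR, sent out if necessary, for GFP against a single-copy autosomal gene. Use swim-up sperm, checked under the microscope for round cells that could carry a twin's DNA, and lyse them with DTT. The father should give about 0.5 GFP copies per haploid genome and the wild-type male none. Borrow the son with the best semen among those near 0.5, and postpone the loan if none qualifies. Budget on half the offspring inheriting GFP. One twin litter from each female would average two carriers, while two each would average four, with about an 85 percent chance of at least three before infant losses.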